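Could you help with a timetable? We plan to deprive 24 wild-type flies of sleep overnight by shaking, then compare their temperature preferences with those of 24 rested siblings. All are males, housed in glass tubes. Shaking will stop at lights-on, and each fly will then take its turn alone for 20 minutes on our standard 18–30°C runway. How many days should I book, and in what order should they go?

Both answers hang on those 20 minutes, because every subject's turn is a delay for all the others. When a treatment wears off, the subjects waiting in line are recovering from it, and the average understates what it did.

Your males can sleep while they wait. The warm shift after a sleepless night, roughly 1–2°C, is gone after two hours of recovery sleep, and by then you would have tested only five or six flies. Most of the deprived group could look normal, and you might conclude that sleep loss does nothing. Preference also climbs through the day, so running the controls last would hide the effect further.

You can drop most of that wait. The long trial is inherited from group assays, whereas a single fly settles in about three minutes. One reading at that point gives much the same answer as waiting 10–20, and needs no video. The evidence comes from one laboratory, so confirm it by comparing 3, 10 and 20 minutes with about a dozen flies each.

With one to two minutes of handling, you can then test 24 flies in two hours. Book two days, using the same window on both, with twelve deprived and twelve rested males alternating each day. Stagger the treatments so that every deprived fly reaches the runway after the same brief recovery.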